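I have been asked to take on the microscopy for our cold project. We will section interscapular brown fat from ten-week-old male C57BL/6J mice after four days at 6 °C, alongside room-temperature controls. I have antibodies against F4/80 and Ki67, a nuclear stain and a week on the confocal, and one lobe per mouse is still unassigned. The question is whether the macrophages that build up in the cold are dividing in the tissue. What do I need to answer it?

Most people would first count Ki67+ nuclei inside F4/80+ outlines and call them dividing macrophages. That count won't tell me what the cells are. In this depot after four days of cold, lipid-handling and interferon-responsive macrophages appear as residents decline, but immune proliferation transcripts lie mostly in monocyte-derived and type 1 dendritic cells. The monocyte-derived ones expand and express Adgre1, which encodes F4/80. They are the likely source of most F4/80+ cycling, though it isn't established that they carry enough of the protein to stain. A sharper image won't resolve that, and an isotype control can't reveal real staining of an unintended cell type.

So identity comes first, and the spare lobe should go to single-cell RNA sequencing of immune cells. I'll distinguish monocyte-derived dendritic cells by Cd209a, type 1 dendritic cells by high Irf8 and Naaa, resident macrophages by Folr2 and Mrc1, and lipid-handling macrophages by Trem2 and Gpnmb. Then I'll overlay Adgre1 with Birc5 and Mki67 and assign cycling to the clusters that carry those proliferation transcripts.

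If I can also put some cells through the cytometer, I'll compare the Ki67+ fraction of the whole F4/80+ gate with that of its macrophage subset, within each sample. I'll try CD64+ MerTK+ CD209a− as a starting definition and adjust it as needed. Much lower labelling in the subset would mean that other cells inflate the pooled figure.

If all I end up with is the two-antibody sections, both the cell counts and the Ki67 counts will be reported for "F4/80+ myeloid cells", and I won't offer that cycling as the explanation for macrophage expansion. Any talk of where the cells came from also has to wait until they have a name. Today I'll claim the spare lobes and book the sequencing.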